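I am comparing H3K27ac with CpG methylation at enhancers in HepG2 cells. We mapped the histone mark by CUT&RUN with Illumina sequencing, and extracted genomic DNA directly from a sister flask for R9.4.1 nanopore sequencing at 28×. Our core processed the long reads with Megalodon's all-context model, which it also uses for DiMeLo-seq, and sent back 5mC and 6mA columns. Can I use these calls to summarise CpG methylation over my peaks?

Yes, the calls you have are suitable. That model struggles with CpGs when an enzyme such as Hia5 has put 6mA on the sequenced DNA, distorting the neighbouring signal. You mapped the histone mark in a separate sample, so your nanopore molecules received no adenine labelling. The 6mA column appears simply because the model always reports it.

Megalodon calls CpGs well under these conditions, and there is no reason to reprocess. Apply your normal confidence and coverage filters, intersect the sites with your peaks, and calculate methylation per enhancer.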